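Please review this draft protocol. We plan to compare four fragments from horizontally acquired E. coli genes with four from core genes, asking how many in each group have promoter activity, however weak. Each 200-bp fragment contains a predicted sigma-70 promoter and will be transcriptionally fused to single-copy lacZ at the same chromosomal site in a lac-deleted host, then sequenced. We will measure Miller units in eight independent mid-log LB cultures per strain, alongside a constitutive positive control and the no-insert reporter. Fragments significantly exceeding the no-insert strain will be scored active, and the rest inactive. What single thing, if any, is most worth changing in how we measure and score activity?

Because any activity counts, the decisive measurements will lie close to background. Single-copy integration at one site removes copy-number and position differences, sequencing excludes cloning errors, and the lac deletion removes native LacZ. Colour from LB and scattering by cells affect the Miller assay, but ordinary blanking and clearing handle these, and eight independent cultures should resolve modest differences.

The remaining question is whether the no-insert strain shows what each fusion would produce if its promoter were inactive. Its signal comes largely from transcription entering from upstream or starting within the cassette. Inserting 200 bp does more than supply a candidate promoter: it also adds untranslated RNA to those background transcripts. That sequence can promote termination, change message stability or alter folding near the ribosome-binding site. A fragment that lowers background while contributing a weak promoter could therefore match or fall below the empty reporter, whereas one that stabilises background transcripts could exceed it without initiating anything.

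An upstream terminator would reduce this problem, but none is specified, and even slight leakage matters when there is no minimum activity threshold. Nor can the errors be assumed to balance between groups. Horizontally acquired DNA tends to be AT-rich, which affects RNA folding, Rho-dependent termination and H-NS binding. More replicates would only measure these offsets more precisely, and one wrong call shifts a group's result by 25 percentage points. A single neutral spacer would control for length but miss the sequence effects.

The risk most worth removing is thus misclassification against an unmatched baseline. Give each fragment its own control, identical except for substitutions destroying the key bases of the predicted −10 element, and score that promoter active when the intact fusion significantly exceeds its mutant. Check that the substitutions create no new promoter match, and if both versions remain equally far above the empty reporter, report probable activity from another start site instead of scoring the fragment inactive.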